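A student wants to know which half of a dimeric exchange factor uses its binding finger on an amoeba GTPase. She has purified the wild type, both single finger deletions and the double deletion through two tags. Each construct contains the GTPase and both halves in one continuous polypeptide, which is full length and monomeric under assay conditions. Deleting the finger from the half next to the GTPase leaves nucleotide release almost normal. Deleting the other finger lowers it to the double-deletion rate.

Compare the rates directly. Each is a baseline plus a finger-dependent contribution. The double deletion supplies the baseline, so subtracting it and scaling to wild type gives the fraction retained:

f = (mutant − double deletion)/(wild type − double deletion).

This can mislead when a deletion frees a separate subunit, whose wild-type homodimers may add activity in trans. Here both halves belong to one chain that stays monomeric, so that extra term is absent. The first deletion gives f near one and the second near zero. In this construct, the nearer finger is dispensable and the farther finger drives release.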